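Concentrated preparations of MMLV virus-like particles bearing VSV-G give signal in the lytic HiBiT assay even when they carry no HiBiT tag. This happens whether they are PEG-precipitated or ultracentrifuged. Buffer and unconcentrated medium from untransfected cells read negligibly, so using either as your only blank credits this background to the tagged protein.

Expect untagged preparations to read roughly 120-fold below those carrying tagged VSV-G. At that ratio, the error is about 1%, too small to matter when normalizing batches. For a scarce protein, such as poorly packaged cargo, the same background could be much or all of the reading, although its actual share there isn't established.

The source is unknown. Particles made without their base-editor cargo give similar signal, so the editor is not needed for it. One possibility is that HiBiT-like peptides in Gag-Pol or VSV-G weakly complement LgBiT. Another is that the signal comes from vesicles or other culture material concentrated along with the particles. An identically processed untagged preparation is the right control in either case.

Produce untagged particles alongside the tagged ones, ideally with the same cargo minus the tag, and concentrate them the same way. Three independent preparations of each is a workable number. Read equal volumes of both kinds beside buffer, including at the dilution you will actually use. Undiluted, 10-fold and 100-fold dilutions make a workable series. If you suspect that yields differ, check with a measure that doesn't depend on the tag, such as p30 capsid ELISA. Compare the luminescence readings directly, because it isn't established that the background scales with particle content.

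Measure the background separately for each assay format. In live LgBiT-expressing HEK293 cells, untagged particles read near baseline, so a clean result there does not clear the lytic assay. Whether other capsids, other envelopes or extracellular vesicles give lytic background is open, so run the untagged control with those too.

Decide from the untagged reading. If it is near buffer or a negligible share of the tagged signal, proceed. If it is a substantial share, use the replicate untagged preparations as your baseline. Claim detection only when the tagged signal clearly exceeds their spread, and confirm the protein by another method, such as immunoblotting. Otherwise, report it as not detected above the untagged background.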